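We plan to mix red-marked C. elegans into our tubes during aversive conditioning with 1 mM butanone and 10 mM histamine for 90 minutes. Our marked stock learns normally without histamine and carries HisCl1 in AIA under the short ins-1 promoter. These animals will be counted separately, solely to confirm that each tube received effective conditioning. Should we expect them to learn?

You have one component switched off and only an endpoint to read, an arrangement in which a fallback can disguise the loss. Bacteria missing the enzyme DsbA, for instance, still form some of the protein bonds it normally makes, probably through oxidation by air. Similarly, worms with this AIA driver keep learning, probably thanks to other neurons. Someone investigating AIA would need a broader line, followed by knockdown of HisCl1 in AIA.

But that misleads only when you draw conclusions about the silenced cell. You are asking whether the tube was conditioned, and learning shows that whichever neurons accomplish it.

So yes, expect them to lose their attraction to butanone. Use the stock as planned, wash three times, and compare with buffer-treated marked animals on histamine-free plates.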